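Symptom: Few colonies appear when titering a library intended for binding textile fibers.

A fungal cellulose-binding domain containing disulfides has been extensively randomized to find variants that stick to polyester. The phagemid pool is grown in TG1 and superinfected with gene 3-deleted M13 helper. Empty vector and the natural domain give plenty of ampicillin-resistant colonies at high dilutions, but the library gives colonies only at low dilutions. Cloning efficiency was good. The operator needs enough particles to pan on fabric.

Possible cause: Some variants may harm E. coli, and their phagemids may spread through the culture by entering F pili. Controls lack those variants and can therefore look healthy. Reinfection is unproven, and experience with the remedy covers few scaffolds, so verify it with yours.

Check: Superinfect small cultures of the natural domain, the library and an equal mixture. If the mixture produces much less than half the control yield, the library is suppressing other cells.

Remedy: Move production into F-negative cells. They cannot be infected, so supply both helper and library as DNA.

1. Introduce the kanamycin-resistant, gene 3-deleted helper genome into DH5alpha and prepare electrocompetent cells.
2. Grow the TG1 library without helper and extract its plasmids.
3. Electroporate this DNA into the prepared DH5alpha and count transformants. T transformants retain a fraction 1 − exp(−T/N) of N equally abundant clones, so aim for at least 3N. This step can limit very large libraries.
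4. Let the cells recover, then incubate overnight at 32°C in a non-baffled flask containing medium with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Spin out the cells and titer on TG1. Look for 10^10 to 10^11 ampicillin-resistant cfu/mL. Kanamycin-resistant units represent packaged helper and should be over 1,000-fold fewer.
6. Choose the panning volume using copies per clone = titer × volume / N. If a convenient volume gives several hundred copies or more, apply buffered, blocked supernatant directly to the fabric. Omitting PEG precipitation is a precaution against aggregates.
7. Infect TG1 with the eluted particles, purify plasmids and resume at step 3 for each round.

Verification: Sequence the pool before and after packaging to detect lost diversity. Assess folding and display separately, because a restored titer establishes neither.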